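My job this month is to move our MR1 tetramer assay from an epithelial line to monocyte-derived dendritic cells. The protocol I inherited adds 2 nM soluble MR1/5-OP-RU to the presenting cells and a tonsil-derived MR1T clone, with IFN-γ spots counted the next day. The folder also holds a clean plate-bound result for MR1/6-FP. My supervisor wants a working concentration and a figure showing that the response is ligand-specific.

I doubt I can keep 2 nM. Dendritic cells should reach half-maximal stimulation at roughly a picomolar or less, several hundredfold below epithelial cells. More seriously, I cannot carry over that clean control. Immobilized tetramer only tells me about direct recognition. Once dendritic cells can take it up, a high dose of MR1/6-FP may produce spots.

So both tetramers go through the same series, from 2 nM down to about 0.002 pM, with both cell types throughout. Cocultures receiving nothing will set my baseline. The figure must show 6-FP as a full curve, because drawing it flat could claim specificity I do not have. I may see no upturn, as the evidence covers a single clone, but only these wells can tell me.

The concentration I recommend will lie on the rising part of the 5-OP-RU curve, where its 6-FP partner is still at baseline.

For analysis, I need response = bottom + (top − bottom)/(1 + (EC50/dose)^h), where h sets the steepness. An extra sum-of-squares F-test will compare EC50 values between presenting cells. A control that never plateaus gets a departure dose instead of an EC50.

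What if it does rise? Trace agonist, extra surface MR1 and innate activation by contaminants are all untested explanations. I would repeat the coated assay, leave out the presenting cells, and compare anti-MR1 with isotype along the titration. Blocking moves the agonist curve about thirtyfold, which I could miss at 2 nM.

If we also try monomer or free ligand, I must quadruple the tetramer molarity to compare per ligand, assuming all sites are filled. I expect monomer to be the most potent.

That leaves confirming transfer. Knocking out MR1 in the presenting cells should abolish the 5-OP-RU response, with rescue by wild-type MR1 but none by a presentation-defective mutant. Even that would leave any 6-FP spots unexplained and in need of separate controls.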